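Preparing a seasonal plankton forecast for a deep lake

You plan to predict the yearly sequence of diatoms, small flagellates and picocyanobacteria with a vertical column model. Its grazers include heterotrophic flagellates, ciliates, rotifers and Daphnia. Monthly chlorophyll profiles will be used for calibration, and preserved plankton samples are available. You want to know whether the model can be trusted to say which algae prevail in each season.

The fault to look for is a good chlorophyll fit with too few diatoms. Convert counts from the preserved samples to carbon and compare each group with the model, season by season. If diatoms are near the observed level, leave the grazing alone.

If they are too low, see whether all grazers share one low-prey refuge, such as an Ivlev factor, a sigmoid curve or a fixed feeding threshold. Each of these leaves diatoms the least abundant group in a size-structured model of the California Current, and a higher common threshold does not cure it. Thresholds that increase with grazer volume make diatoms dominate that model's coast. The evidence is marine, so in a lake the refuge is a suspect to be tested as follows.

1. Calculate T = 0.012·V^0.27 mmol C/m³ for each grazer, with body volume V in µm³. If the model uses µg C/L, multiply T by 12 and convert the other constants to match.

2. Sum that grazer's prey, weighted by preference, to obtain F, and take X = max(F − T, 0).

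3. Multiply its maximum grazing rate by X/(X + k)·(1 − exp(−ΛX)) in place of the existing saturation and refuge factors. Use its half-saturation constant for k and 1 m³/mmol C for Λ.

4. Repeat the simulation with everything else untouched. Compare diatoms, chlorophyll, the zooplankton-to-phytoplankton carbon ratio and zooplankton sizes with the original run and the lake records. If the ratio is too small, try a coefficient of 0.025.

Watch Daphnia closely. In the marine model the change leaves mainly nano- and microzooplankton, and the largest diatoms stay absent. If Daphnia drives your lake's clear-water phase, losing it would spoil the forecast however good the diatoms look.

Retain the new thresholds if diatoms recover and the other measures, Daphnia included, are good enough for the forecast. Otherwise, restore the original term and investigate nutrient supply, growth and grazing rates, prey switching and mortality.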